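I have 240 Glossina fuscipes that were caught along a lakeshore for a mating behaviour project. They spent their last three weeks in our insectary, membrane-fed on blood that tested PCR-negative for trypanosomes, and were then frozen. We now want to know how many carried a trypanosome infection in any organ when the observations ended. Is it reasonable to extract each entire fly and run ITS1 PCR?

Yes, entire flies suit this question. They mislead when tsetse are killed soon after capture, because DNA from parasites that were merely eaten can reportedly persist in the abdomen for as long as eight days. Heads seem to clear within one day, which makes head plus proboscis the better sample for fresh catches.

Your flies took only clean blood for three weeks, well beyond that window. The clearance estimate is preliminary, but your margin is wide. Keeping the abdomen also captures infections confined to the midgut, which you want to count.

1. Crush each frozen fly separately and purify its DNA on a column, including extraction blanks.
2. Run ITS1 PCR with positive and no-template controls.
3. Test negatives with a tsetse PCR, and repeat or exclude any that fail.
4. Sequence representative products to confirm the species.
5. Divide positives by valid extracts and give a binomial confidence interval.

Describe the result as infection among flies that survived captivity. It does not establish whether those infections were mature or transmissible.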